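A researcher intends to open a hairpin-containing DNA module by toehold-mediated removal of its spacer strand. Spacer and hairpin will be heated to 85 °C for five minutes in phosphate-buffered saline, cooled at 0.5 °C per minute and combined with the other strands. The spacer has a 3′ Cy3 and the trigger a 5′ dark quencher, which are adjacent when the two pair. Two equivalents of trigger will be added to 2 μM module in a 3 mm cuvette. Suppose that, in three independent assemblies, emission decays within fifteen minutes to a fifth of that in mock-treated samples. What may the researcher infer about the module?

A dark quencher suppresses Cy3 efficiently only within a few nanometres. Free trigger at 4 μM is far too dilute to quench appreciably by collision, so strong quenching indicates that trigger and spacer have paired. For a spacer held in the module, that pairing proceeds from the toehold by branch migration and displaces it from the hairpin strand. Slow annealing favours the spacer starting in that bound state, assuming the usual matched strand amounts.

Could the added quencher simply absorb enough light to mimic this? Taking a rough extinction coefficient of 40,000 per molar per centimetre, 4 μM over 0.3 cm gives an absorbance of about 0.05. That would remove roughly a tenth of the signal, far short of the observed four fifths. It would also appear immediately on mixing, rather than develop over minutes. The mock treatment accounts for dilution and photobleaching, and agreement among three assemblies makes a preparation accident unlikely.

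A reaction lasting minutes is reasonable for toehold-mediated displacement at micromolar concentrations. The remaining fifth of the emission may include both unreacted spacer and the residual fluorescence of quenched duplexes, so 80% quenching is only an approximate measure of conversion.

The researcher may therefore infer that the module responds as designed: two equivalents of trigger remove the spacer, and thereby open the module, in most of the population, roughly four fifths or more, within fifteen minutes.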